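# Testing IL6-induced IL22 when the medium contains IL7

When measuring IL22 induction in lymphocytes, it is usual to keep IL7 in every well as a neutral survival factor, subtract the IL7-only baseline and credit the remainder to IL6. In mouse EL4 T cells, however, IL7 increases IL6-induced IL22 secretion. IL6 alone induces IL22 at 50 ng/ml and less efficiently at 10 ng/ml, and adding 5 or 10 ng/ml IL7 to that lower dose raises the response.

In EL4 cells, IL7 induces IL22 only when IL6 is also present. A quiet IL7-only well therefore does not show that IL7 is neutral, and subtracting it cannot remove a contribution that depends on IL6.

IL7 does more than keep these cells alive: it enhances the response even though they grow without it. Whether a rise in cell number contributes isn't established. Nor is it established whether the effect extends to ILC3s, Th17 or Th22 cells, human lymphocytes or cells maintained long term in IL7, so check these before treating IL7 as neutral.

## Checking your cells

If your question allows, start with an IL7-independent line such as EL4. This gives a workable IL7-free baseline. It is working if the cells stay healthy without IL7 and secrete IL22 in response to 50 ng/ml IL6 alone.

Run this check in the cells you intend to use.

1. Give washed cells vehicle, IL7, 10 ng/ml IL6 or both cytokines. Use IL7 at your maintenance dose, or at 5 or 10 ng/ml for EL4.
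2. Include a positive control for IL22 induction both with and without IL7.
3. At 24 and 48 hours, count viable cells and measure IL22 by calibrated ELISA, because a nonlinear reporter can make additive effects look synergistic.
4. Calculate IL22 per viable cell. Compare the IL6 effect without IL7 (IL6 minus vehicle) against its effect with IL7 (both minus IL7 alone).

If the check shows an interaction in cells maintained in IL7, the first thing to try in later experiments is washing it out and adding it back to one arm. How well washout works, and what it costs in viability, isn't established.

## Deciding

If cells survive poorly without IL7, keep it and report the IL6 response as conditional on IL7. If they stay healthy and the per-cell IL6 effects are equal, constant IL7 with baseline subtraction is still right at that dose, using IL22 per viable cell. If the per-cell effect is larger with IL7, keep both arms and report them separately.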